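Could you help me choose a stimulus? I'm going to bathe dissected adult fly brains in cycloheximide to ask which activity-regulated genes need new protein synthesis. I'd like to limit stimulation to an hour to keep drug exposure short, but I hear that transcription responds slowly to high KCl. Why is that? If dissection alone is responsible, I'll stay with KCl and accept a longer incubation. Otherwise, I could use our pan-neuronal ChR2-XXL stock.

Nobody knows why KCl takes longer, but the stimulus is at least partly responsible. Even in dissected brains, optogenetic or thermogenetic firing raises several shared activity genes about as much in 60 minutes as KCl does in 90.

An hour of KCl induces mainly stress genes and only about doubles hr38 and sr. You would need 90 minutes for a broader, stronger response, and those markers would still trail their levels of induction in optogenetically stimulated living flies.

Given your limit, use brains from retinal-fed ChR2-XXL flies, with and without cycloheximide, and harvest lit and unlit samples at 60 minutes.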